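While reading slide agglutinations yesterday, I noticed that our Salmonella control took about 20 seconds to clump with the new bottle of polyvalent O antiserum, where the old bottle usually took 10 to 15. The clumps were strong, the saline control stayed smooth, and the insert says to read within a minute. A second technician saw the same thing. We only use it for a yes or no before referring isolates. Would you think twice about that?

No, I'd carry on using it. Strong clumping at 20 seconds with a smooth saline control is a clear positive, comfortably inside the insert's one minute.

A shift of five or ten seconds is ordinary for slide agglutination. Lots differ a little in titre, and suspension density, drop size and reagent temperature all affect the speed. Your colleague seeing it too suggests the bottle may be slightly slower, but that doesn't matter for a yes or no before referral.

Note the lot number and control result in your usual QC record, along with a known negative organism if that's part of your new lot acceptance. Just make sure everyone rocks the slide for the full minute before calling a negative, in case they've got used to the quicker bottle.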